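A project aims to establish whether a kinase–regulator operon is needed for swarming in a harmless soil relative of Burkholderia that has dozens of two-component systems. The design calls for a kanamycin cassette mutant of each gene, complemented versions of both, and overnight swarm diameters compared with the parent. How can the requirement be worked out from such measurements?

Start from the claim. "Required" means that cells without the system swarm poorly, so the test needs cells without the system.

A kinase mutant can still make the regulator, and a regulator mutant can still make the kinase. Each therefore confounds lost function with an unpartnered protein. Complementation undoes both, so neither agreement nor rescue separates them. It follows that you need a strain disrupted in both genes.

The distinction is real for Burkholderia BprRS, where single cassette mutants swarm poorly and the double swarms vigorously, for reasons still unsettled. Other pairs may or may not follow suit.

Plate two independent isolates of the double with both singles and the parent. Measure before the swarms reach the edge, and compute the parent-minus-double difference with its confidence interval. If the interval excludes a meaningful defect chosen beforehand and the double matches the parent, conclude that the operon is dispensable in these conditions. Add replicates if the result is intermediate. Conclude that the operon is required if the double shares the defect and restoring both genes rescues it.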